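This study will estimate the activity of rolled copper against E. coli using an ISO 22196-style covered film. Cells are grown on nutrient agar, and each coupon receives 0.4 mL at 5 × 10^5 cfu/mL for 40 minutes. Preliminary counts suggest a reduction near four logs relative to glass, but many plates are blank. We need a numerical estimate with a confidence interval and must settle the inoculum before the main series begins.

Agar pre-culture, suspension in 1/500 nutrient broth and the 40-minute exposure will remain fixed. Growing extra cells in broth would make them less susceptible, and shortening contact would change the quantity being estimated.

We will gain range through density. With R = log10(glass count / copper count) at matched times, expected survivors are density × 0.4 mL × 10^(−R). At R = 4, 10^8 cfu/mL gives 4,000. We will apply no correction for copper binding, because such calculations treat the metal as a fixed dose and can greatly underestimate killing.

Support for constant R is limited and varies among laboratories. Three independent cultures will therefore each be tested concurrently at 10^6, 10^8 and 10^9 cfu/mL. We will regress R on log10 density and accept the denser inoculum if the slope's confidence interval lies within ±0.15. Coupons without survivors provide lower bounds. Preliminary runs will be excluded because R shifts between experiments.

Recovery will be validated by comparing small inocula in saline, fresh broth and copper-exposed broth. The raised inoculum will be declared as a modification.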